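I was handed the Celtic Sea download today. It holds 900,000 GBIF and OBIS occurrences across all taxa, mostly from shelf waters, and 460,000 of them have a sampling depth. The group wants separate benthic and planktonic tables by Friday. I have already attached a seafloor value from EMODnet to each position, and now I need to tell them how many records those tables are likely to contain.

I should warn them that dropping everything deeper than its pixel could leave only about 230,000, with most losses on the shelf and only around 5% of the remainder benthic. Those rejections would not prove error, so I'll flag them and hold them aside. Excluding records deeper than 500 m but positioned on that contour's shallow side should cost under 1%. I'll run and report these checks separately, because one total would blur them. Results elsewhere are mixed, so I'll try both on a random sample before quoting numbers.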